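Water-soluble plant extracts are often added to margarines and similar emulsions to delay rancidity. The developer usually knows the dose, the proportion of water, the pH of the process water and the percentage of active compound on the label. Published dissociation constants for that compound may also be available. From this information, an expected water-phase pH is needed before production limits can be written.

The prediction must account for everything in the extract. A product with a low active content is often a blend, and a minor acidic ingredient can govern its pH. Green tea illustrates the difficulty. Its catechins imply a pH of 6 to 7, yet a commercial preparation at around 8 g/L can bring tap water down to nearly 4. A plausible reason is that suppliers add acid to preserve the catechins.

First, examine the specification for acidulants, carriers and solution pH. Next, divide the percentage dose by the water fraction and multiply by ten to obtain approximate grams per litre. Then carry out the decisive step, which is to dissolve the actual lot at that concentration in process water and measure it. Finally, separate the finished emulsion at 80 °C and compare its water, at room temperature, with that of an extract-free batch.

Support for so large a fall is limited to one product. Purified catechins, other brands, highly alkaline water and recipes buffered with milk solids may show far less change.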